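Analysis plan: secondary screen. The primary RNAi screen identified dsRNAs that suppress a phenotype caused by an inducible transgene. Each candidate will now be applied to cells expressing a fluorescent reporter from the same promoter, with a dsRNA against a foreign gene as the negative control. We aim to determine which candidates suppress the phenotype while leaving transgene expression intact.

Before scoring candidates, we will validate the negative control, because an off-target match could depress its signal and make equally depressed candidates look normal. Every plate will include untreated wells and a second, unrelated control dsRNA, identically induced. We will estimate each control's per-cell intensity relative to untreated cells, with confidence intervals across independent experiments. Agreement well within our tolerance will require no correction. A control that alone reads low will be replaced, and retained candidates retested. If both read equally low, dose-matched controls will remain the baseline. Only then will we interpret "same as control."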